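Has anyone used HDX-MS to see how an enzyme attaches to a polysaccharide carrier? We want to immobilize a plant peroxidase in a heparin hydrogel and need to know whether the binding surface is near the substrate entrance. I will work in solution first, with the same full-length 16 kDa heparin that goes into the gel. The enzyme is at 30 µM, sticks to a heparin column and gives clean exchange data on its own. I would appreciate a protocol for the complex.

Make heparin the limiting component, at roughly five enzyme molecules per chain, and titrate from there. Ordinary ligand excess is risky because each long chain can grab several proteins through promiscuous charge contacts and may promote aggregation. Even equal molar amounts can leave the entire enzyme looking shielded, substrate entrance included, with many peptides missing. Occupancy calculations warn of neither problem.

1. Set up enzyme alone and enzyme:heparin mixtures of 5:1 and 2:1. The recipe is heparin (mg/mL) = enzyme (µM) × chain mass (kDa) / (1000 × ratio). Your mixtures need 0.096 and 0.24 mg/mL, respectively.
2. Show that the complex forms in the actual labeling buffer, for instance by a size-exclusion shift. Salt weakens binding, so retention on a column in another buffer is not enough.
3. Make your earliest labeling time 30 seconds or shorter. With scarce heparin, the difference may be visible only then.
4. Try every condition with deuterium, judging coverage, envelope shape and uptake against free enzyme. An unlabeled digest cannot expose blanket protection.
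5. Adopt the lowest heparin level that repeatedly protects a limited area while preserving coverage. Go down if protection is global or peptides drop out, and go up in small steps if you see no effect.
6. Give most credit to regions that respond at the lowest dose and deepen at the next. Those appearing only at higher doses may be indirect. Unchanged regions could still be contacts, since some enzyme may be unbound.
7. Look at two-humped envelopes before averaging them. They can represent aggregates, tightly bound molecules or a mixture of free and bound enzyme.
8. Overlay the candidates on an electrostatic surface. Positive patches support contact, whereas neutral or disordered segments may be folding or touching another protein. Test the important sites by mutagenesis.

The 5:1 figure rests on thin evidence, and other groups' findings are mixed. Replicate your pilot before basing the gel design on it.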